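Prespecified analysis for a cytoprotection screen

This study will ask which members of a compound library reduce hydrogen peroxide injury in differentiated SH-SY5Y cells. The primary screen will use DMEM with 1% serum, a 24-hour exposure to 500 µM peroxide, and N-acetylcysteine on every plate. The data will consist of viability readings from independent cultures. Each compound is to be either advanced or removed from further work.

Compounds that clearly protect in the primary screen will advance directly. All others will be recorded as showing no detectable protection in DMEM at the injury level reached, and will enter a second stage before removal.

That stage is needed because, in differentiated SH-SY5Y cells, carnosic acid is negative in low-serum DMEM but protective in Neurobasal/B27 at an identical peroxide dose. N-acetylcysteine is protective in both, so plate acceptance does not validate a negative. Viability loss is also roughly twofold greater in Neurobasal. The design allows for either masking by DMEM or insufficient injury, as the explanation remains open.

Cells will receive 10 µM retinoic acid for six days. One day before exposure, they will be allocated equally to high-glucose DMEM with 1% fetal bovine serum or serum-free Neurobasal-A with 0.4% antioxidant-free B27, both containing antibiotics. A short peroxide series centered on 500 µM will be applied for 24 hours with vehicle, test compound, 5 µM carnosic acid or 1 mM N-acetylcysteine. Both arms will contain vehicle-only, compound-only and cell-free wells, and toxicity will be assessed separately in each.

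The outcomes will be WST-1 viability and lactate dehydrogenase release. Percent protection will equal 100 × (T − P) / (V − P), where T is compound plus peroxide, P is peroxide alone and V is vehicle without peroxide, all from the same medium. The principal comparison will pair doses that produce similar injury across media and will be reported with confidence intervals.

Carnosic acid will govern the procedure as follows:

- If its advantage in Neurobasal persists at matched injury, DMEM negatives will be retested in Neurobasal.
- If stronger injury yields comparable protection in DMEM, screening will continue in DMEM with more peroxide.
- If it protects equally at all doses, the original protocol will remain.
- If it fails in both arms, its stock and the injury level will be examined before negatives are accepted.

Every compound that protects in at least one medium will advance.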